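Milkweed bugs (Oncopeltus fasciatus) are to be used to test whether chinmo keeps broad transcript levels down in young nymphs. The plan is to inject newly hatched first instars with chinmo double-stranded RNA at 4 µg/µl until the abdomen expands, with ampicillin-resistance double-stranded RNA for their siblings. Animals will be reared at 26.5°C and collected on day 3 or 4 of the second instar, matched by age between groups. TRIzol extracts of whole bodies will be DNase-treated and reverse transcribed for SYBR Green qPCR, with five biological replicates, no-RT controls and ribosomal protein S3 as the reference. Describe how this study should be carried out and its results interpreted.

My first question is whether one injection at hatching will still be working at collection. At 26.5°C, I estimate that roughly a week will have passed, including one molt. To hide an effect, chinmo would have to recover and broad return to normal within that time. Oncopeltus has strong systemic RNAi that commonly persists across molts, and this is a generous dose for a tiny hatchling. Growth will dilute it somewhat, but I think substantial recovery is unlikely, and measuring chinmo in the same samples will show it directly.

I also wonder about developmental timing. Broad is normally expressed in these nymphs and varies through the molt cycle, so a large delay in one group could mimic regulation. Counting age from each animal's molt into the second instar removes any first-instar delay. The remaining mismatch would need to be a sizeable part of the instar, which I have no particular reason to expect and would notice in siblings left to molt again.

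I would therefore run the study as planned. I would inject siblings with comparable volumes, record molts and survival, and collect the same mix of day 3 and day 4 animals in each group. After extraction and DNase treatment, I would reverse transcribe equal amounts of RNA and measure broad with primers in its shared core, chinmo with primers outside the injected fragment, and ribosomal protein S3. With efficient primers, single melt peaks, clean no-RT controls and steady S3, I would compare ΔCt values across the five replicates. Reduced chinmo with increased broad would support chinmo keeping broad down, directly or indirectly. Good knockdown with unchanged broad would argue against substantial whole-body repression at this stage, though a local effect could remain. Reduced broad would suggest that chinmo sustains its expression, and poor knockdown would leave the question unanswered.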